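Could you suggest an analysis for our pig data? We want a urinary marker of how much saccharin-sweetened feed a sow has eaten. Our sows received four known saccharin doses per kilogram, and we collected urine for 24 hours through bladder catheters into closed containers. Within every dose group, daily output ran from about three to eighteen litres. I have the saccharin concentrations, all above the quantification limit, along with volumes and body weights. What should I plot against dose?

The usual approach is to multiply concentration by volume, and its weakness is that it imports volume error whether or not there is much dilution to remove. In uniformly housed rats with full-day collections, it can weaken the dose relationship for most of a mixed panel and barely help polar metabolites, although the evidence for that is limited.

Your sows, however, differ sixfold in output at the same dose. Closed catheter collection means those differences are real, and saccharin is a polar compound excreted largely unchanged. You have plenty of dilution to remove, so go ahead with amount excreted.

1. Plot volume against dose. Any trend means the conversion affects the shape of the dose relationship as well as its scatter, and should be reported.

2. Multiply each concentration in milligrams per litre by that sow's litres of urine. Divide by body weight to match your dosing units. This is the value to plot.

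3. Document the dilution. Take logs of concentration and volume, and subtract their dose-group means to obtain residuals c and v. The residual variance of log amount is Var(c) + Var(v) + 2Cov(c,v).

4. Regress c on v. Pure dilution produces a slope of −1, and any slope below −0.5 means that multiplying reduces scatter on the log scale. I would expect yours to lie near −1.

5. Fit amount per kilogram against dose, and fit concentration in the same sows for comparison. Resample sows with replacement within dose groups, refit both, and report an interval for the difference in R².

6. Examine the rank correlation and the overlap between neighbouring doses. Look for flattening at the upper end, since that would limit the range of feed intakes your marker can distinguish.

Present milligrams excreted per kilogram per day as your main result.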